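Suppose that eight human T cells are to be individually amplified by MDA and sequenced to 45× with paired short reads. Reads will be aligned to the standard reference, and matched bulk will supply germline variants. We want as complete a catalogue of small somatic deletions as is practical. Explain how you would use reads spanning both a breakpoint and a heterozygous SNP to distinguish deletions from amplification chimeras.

**Model answer.** Theory invites an all-or-nothing classification, since a true deletion leaves no intact copy of its haplotype. But measurements of real cases do not always match their definition, and a rigid filter selectively erases those that deviate. In sorting larval zebrafish hearts, excluding every cell with a muscle reporter removes genuine outer-layer cells that, for unknown reasons, show it dimly.

The equivalent of that dim signal is a lone reference-looking read. Treating it as proof of a chimera would leave the catalogue needlessly incomplete.

Such reads come from true deletions through mismapping and mis-clipping, and requiring none loses about 30% of them. I would therefore require two or more supporting reads, tolerate one non-supporting read on the deletion haplotype, and allow no supporting reads on the other. After removing germline events, I would fit each cell's candidate rate per phaseable position as a constant plus an error term decaying with support. I would exclude cells without that decay and, in the rest, apply the smallest support threshold giving under 10% estimated false calls.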